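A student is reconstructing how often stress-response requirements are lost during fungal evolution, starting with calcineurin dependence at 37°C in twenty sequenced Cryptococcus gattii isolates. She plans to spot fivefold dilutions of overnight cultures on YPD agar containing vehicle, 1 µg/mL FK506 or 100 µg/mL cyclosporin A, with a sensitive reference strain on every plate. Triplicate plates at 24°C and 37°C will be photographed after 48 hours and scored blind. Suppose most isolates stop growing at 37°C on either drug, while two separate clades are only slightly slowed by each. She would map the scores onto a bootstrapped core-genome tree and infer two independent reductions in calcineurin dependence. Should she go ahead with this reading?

What we observe on these plates is growth in the presence of inhibitors, while what we want to map is growth without calcineurin. Several things could separate the two. Inactive drug would be caught by the sensitive reference on every plate. General heat sensitivity would show on vehicle at 37°C, and general toxicity at 24°C. The dilution series helps guard against a heavy inoculum passing for resistance.

Using two drugs also helps. FK506 acts through FKBP12 and cyclosporin A through cyclophilin A, so losing one binding protein wouldn't explain tolerance of both. But suppose the two clades still need calcineurin fully. Both drugs must enter the cell and accumulate enough to inhibit it, and both are large, hydrophobic molecules that efflux pumps can handle. Greater efflux, lower permeability or more calcineurin could leave enough activity for growth under either treatment. The reference strain shows only that the drugs work in the reference strain.

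That alternative is quite plausible with one dose of each drug across diverse isolates. Slight slowing fits partial inhibition just as well as reduced dependence. Such traits are also inherited, so they could form two well-supported clades on the tree. The genomes might suggest a mechanism, but an intact calcineurin sequence wouldn't show that the enzyme was inhibited. Higher doses would remain ambiguous because of solubility limits and off-target effects, so we need a test that bypasses drug delivery.

I would hold the evolutionary claim and make one addition: delete the catalytic subunit gene, CNA1, in a representative of each tolerant clade and a sensitive isolate, with complemented controls, recovering the mutants at 24°C. If the tolerant clades' deletions still grow at 37°C, her reading gains strong support. If they fail, the requirement remains. Until then, I'm confident that the plates support only reduced inhibitor sensitivity, with a real risk of counting losses that never happened.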